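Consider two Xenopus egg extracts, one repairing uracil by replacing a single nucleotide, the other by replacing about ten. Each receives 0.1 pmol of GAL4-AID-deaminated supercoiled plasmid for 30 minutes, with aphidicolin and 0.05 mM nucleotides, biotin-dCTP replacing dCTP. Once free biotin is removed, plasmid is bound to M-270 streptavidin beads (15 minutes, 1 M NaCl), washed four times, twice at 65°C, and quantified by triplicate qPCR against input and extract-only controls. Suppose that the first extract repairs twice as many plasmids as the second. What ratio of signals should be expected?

Each uracil arose from cytosine, so even a single-nucleotide patch receives one biotin-dC, while a ten-nucleotide patch receives roughly three. Those extra biotins would matter if one were too weak to hold a plasmid, but a single biotin–streptavidin bond withstands high salt and brief 65°C washes. Nor should they greatly speed capture, since they lie within about 3 nm of each other and offer essentially one attachment site on a much larger molecule. The qPCR then counts each retained plasmid once, however many biotins it carries. After normalising to input and subtracting the extract-only background, the expected ratio is about 2:1 in favour of the first extract.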